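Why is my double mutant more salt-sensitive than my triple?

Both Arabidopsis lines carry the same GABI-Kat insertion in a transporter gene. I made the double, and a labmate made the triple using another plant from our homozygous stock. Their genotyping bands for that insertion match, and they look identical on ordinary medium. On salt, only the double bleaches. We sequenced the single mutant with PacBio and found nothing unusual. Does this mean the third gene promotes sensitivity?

The detail that matters is "another plant". Homozygosity by PCR means the insertion is present and the intact allele is gone. Your two founders could still have differed by a large rearrangement next to it, with no visible effect on ordinary medium. The PacBio result covers only the single mutant.

Sequence the double and triple from the seed you plated, and build separate assemblies of the locus. Also inspect coverage for several hundred kilobases in both directions, because duplications longer than a read can hide behind normal-looking flanks. Relative to the genome-wide median, a plateau near 2 suggests a homozygous duplication and one near 1.5 a heterozygous duplication. Use split reads to design a breakpoint PCR, then see whether bleaching cosegregates with the variant.

Meanwhile, sow the parental stock on salt and score each seedling. Distinct classes would hint that it is mixed.

The evidence for this problem comes from one locus, so your explanation may well hold. I would believe it once the contrast survives rebuilding with an independent transporter allele.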